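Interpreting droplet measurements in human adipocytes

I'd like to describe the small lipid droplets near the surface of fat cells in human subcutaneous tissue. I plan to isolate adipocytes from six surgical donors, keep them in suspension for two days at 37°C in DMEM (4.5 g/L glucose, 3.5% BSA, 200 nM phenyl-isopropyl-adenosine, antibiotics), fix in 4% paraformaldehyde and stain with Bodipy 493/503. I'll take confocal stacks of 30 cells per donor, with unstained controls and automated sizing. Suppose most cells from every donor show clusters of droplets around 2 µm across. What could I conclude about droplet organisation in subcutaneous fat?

Consistent clusters across six donors would suggest that small surface droplets are a normal feature of subcutaneous adipocytes. However, every cell will have been isolated and then kept for two days without its matrix, in high glucose, with lipolysis suppressed. Small droplets can form, grow or shrink within hours, so this is ample time to create or remodel the clusters. All donors share that treatment, so their agreement cannot exclude it.

You could conclude only that cultured adipocytes carry clusters of 2 µm droplets. To describe the tissue, image pieces fixed immediately after excision, alongside freshly isolated and two-day cells from the same donors. Similar clusters in the intact pieces would support the broader claim.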